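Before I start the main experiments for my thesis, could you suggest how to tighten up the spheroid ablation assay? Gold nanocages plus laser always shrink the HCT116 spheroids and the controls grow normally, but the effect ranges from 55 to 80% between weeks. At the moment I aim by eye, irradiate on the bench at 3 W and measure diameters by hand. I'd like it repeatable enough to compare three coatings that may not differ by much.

I'd fix the aiming and starting temperature first. Clamp the fibre over a plate jig, with an even beam wider than the well, and equilibrate plates on a 37 °C stage. Measure irradiance at the sample each session, since 3 W alone doesn't define the dose.

Use spheroids of the same age, within 10% in diameter, and keep medium volume, nanocage incubation and washes constant. Measure areas with a Fiji macro, normalise to each spheroid's baseline, and confirm with a 3D ATP assay.

Then retitrate from about 0.3 W, first without nanocages. The warmer start leaves less margin, so 3 W alone may now cause damage, even if the medium barely warms. Within the range where laser-only spheroids match unirradiated ones, aim for about 50% shrinkage with nanocages, leaving room for differences. Run all three coatings at matched gold concentration, randomised on every plate, with about eight spheroids each. Start with four independent runs and analyse with run as a block.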